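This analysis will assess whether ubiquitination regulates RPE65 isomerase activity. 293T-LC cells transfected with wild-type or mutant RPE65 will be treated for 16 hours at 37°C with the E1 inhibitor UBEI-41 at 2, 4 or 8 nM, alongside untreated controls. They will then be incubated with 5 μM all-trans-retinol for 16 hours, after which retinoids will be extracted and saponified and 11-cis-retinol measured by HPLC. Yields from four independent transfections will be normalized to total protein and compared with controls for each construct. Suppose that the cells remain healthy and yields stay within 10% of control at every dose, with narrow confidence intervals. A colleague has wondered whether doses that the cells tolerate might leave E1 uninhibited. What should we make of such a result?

I picture an E1 molecule in one of these cells as the drug arrives. It is continually activating ubiquitin and passing it to E2 enzymes. UBEI-41, also called PYR-41, inhibits that process at micromolar concentrations, with roughly 10–50 μM normally used on cells. At 2–8 nM, the enzyme meets at least a thousand times less drug than that. Nearly every cycle proceeds as usual, and RPE65 goes on being ubiquitinated.

Could sixteen hours make up the difference, given that inhibition is covalent? The top dose supplies at most about 0.13 micromolar-hours, compared with 25 for half an hour at 50 μM. That is still roughly two hundred times less exposure. Meanwhile, the reactive compound encounters serum proteins and cellular thiols, and the cell makes fresh E1. Since E1 has spare capacity, a substantial fraction would have to be disabled before RPE65 noticed. The cells' good health fits this picture, because a prolonged, strong E1 block is usually toxic.

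Then I follow the cell through another sixteen hours with retinol, when the measured product is actually made. If the inhibitor has been removed, new E1 would erode any block. That could matter at an effective dose, although here there is probably almost nothing to recover from.

I think the colleague is right. The narrow intervals show that these nanomolar doses do not appreciably change 11-cis-retinol yield, but they leave regulation by ubiquitination untested. I would check whether nM was written for μM, then titrate micromolar UBEI-41 or the more selective TAK-243 over a few hours, keeping it present during a shorter retinol incubation. I would confirm loss of ubiquitin conjugates or E2-ubiquitin thioesters, check viability, and normalize yield to RPE65 protein as well, to distinguish more enzyme from more active enzyme.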